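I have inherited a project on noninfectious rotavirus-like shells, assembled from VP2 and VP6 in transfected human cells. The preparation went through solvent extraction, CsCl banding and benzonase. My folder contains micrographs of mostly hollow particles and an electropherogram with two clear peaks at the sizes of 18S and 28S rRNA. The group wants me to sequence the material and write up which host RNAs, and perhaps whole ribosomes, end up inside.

What catches my eye is that every tube behind those ribosomal peaks contained shells. Nothing tells me what the cells alone would leave at that density. Cellular RNA can get through solvent, CsCl and benzonase without any capsid, and an autoscaled trace makes a tiny residue look impressive. I cannot infer trapped ribosomes from this.

I will set up three preparations, each paired with an equal number of mock-transfected cells. With the tubes aligned, I will draw the same layer from both, visible band or not, then dialyze, digest, extract and sequence them alike, noting yields.

For each transcript, I want shell counts per million divided by mock counts per million, tested in edgeR. My first cut will be eightfold enrichment with adjusted p below 0.01. Since those are proportions, I will also assay rRNA and candidates by RT-qPCR from equal fraction volumes.

If rRNA matches the mock, I will call it indistinguishable from background. Enriched RNAs still need to become nuclease-sensitive when I open the shells, with the mock disrupted alongside.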